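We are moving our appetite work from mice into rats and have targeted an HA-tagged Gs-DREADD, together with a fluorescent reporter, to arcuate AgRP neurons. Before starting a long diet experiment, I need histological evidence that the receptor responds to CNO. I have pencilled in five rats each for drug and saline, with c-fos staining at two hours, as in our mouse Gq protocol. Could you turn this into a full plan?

The most important change is to make phosphorylated CREB (pCREB) your provisional primary endpoint. In mouse AgRP neurons, Gs can increase pCREB and sustain eating for days with no detectable c-fos response. Gq induces c-fos without a detectable pCREB response. Although CREB regulates Fos, its phosphorylation does not guarantee induction, so your old protocol could condemn a functional receptor. The mouse evidence is limited and may not carry over to rats, which makes a pilot with both markers essential.

1. Set up receptor-expressing rats given CNO, receptor-expressing rats given saline, and reporter-only rats given CNO. Add Gq-DREADD rats so that a blank c-fos stain can be interpreted.
2. Work early in the light phase with freely fed animals, since hunger can raise baseline pCREB. Fast a separate group for 20 hours as a positive staining control.
3. Begin with the mouse conditions of 1 mg/kg CNO intraperitoneally and perfusion at two hours, adjusting them if the pilot requires it.
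4. Stain for pCREB, c-fos and HA, using the tag to confirm receptor expression.
5. Score each rat blind as 100 × (cells with both pCREB and reporter) / (cells with reporter). Score c-fos likewise, but do not remove rats for lacking it.
6. Replace your five per group with about 16(σ/Δ)² + 1, where Δ is the pilot pCREB difference and σ is the standard deviation between rats. This gives 80% power at two-sided α = 0.05.
7. If you intend to call c-fos unchanged, choose a margin beforehand and show that the confidence interval for the difference falls inside it.
8. In separate animals, measure hypothalamic Agrp mRNA at two hours and food intake over 72 hours.

If pCREB rises above both negative controls and these checks agree, proceed to the diet experiment even if c-fos stays flat.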